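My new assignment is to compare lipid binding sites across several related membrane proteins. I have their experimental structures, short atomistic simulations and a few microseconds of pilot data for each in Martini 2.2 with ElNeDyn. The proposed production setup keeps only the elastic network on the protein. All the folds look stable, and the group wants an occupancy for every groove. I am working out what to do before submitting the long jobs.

Occupancies come from counting lipid visits to a surface made largely of side chains. My network connects only backbone beads, so an inward-facing aromatic could roll outward and remodel that surface. Neither backbone RMSD nor agreement between replicas would warn me.

My first job is therefore to list the bulky residues around each groove, including sites known from homologs. I will track each one's tip-to-core distance x in the pilots and compare it with the mapped structure.

A residue earns a restraint only if it remains lipid-exposed while the experimental and atomistic evidence keeps it tucked in. For those, I will use V = ½k(x − x₀)², with the reference distance as x₀ and an initial k of RT divided by the atomistic variance. An internal distance lets the protein tilt and diffuse.

I must restart from the correct pose and leave the restraint on through production, treating equivalent residues consistently. Afterward I will verify x, report restrained and unrestrained occupancies, and check that remote sites hardly change.

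Evidence for this problem is narrow, so my pilots must show whether we have it.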